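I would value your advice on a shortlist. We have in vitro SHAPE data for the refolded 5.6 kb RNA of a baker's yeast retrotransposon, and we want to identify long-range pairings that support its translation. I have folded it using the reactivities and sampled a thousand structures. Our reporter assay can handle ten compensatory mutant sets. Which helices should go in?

Fold it again without SHAPE before choosing, with no distance limit in either run. Your thousand structures all carry restraints from the dominant refolded state, so they may all miss a transient or protein-assisted pairing. Small parameter adjustments may not help either. Try four shared helices, three found only with SHAPE and three found only without it, ranked by probability within each class. That ratio is unvalidated, so let mutational rescue judge the picks. Keep the last three even if their strands are reactive or pair locally, because functional partners can do both in vitro.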